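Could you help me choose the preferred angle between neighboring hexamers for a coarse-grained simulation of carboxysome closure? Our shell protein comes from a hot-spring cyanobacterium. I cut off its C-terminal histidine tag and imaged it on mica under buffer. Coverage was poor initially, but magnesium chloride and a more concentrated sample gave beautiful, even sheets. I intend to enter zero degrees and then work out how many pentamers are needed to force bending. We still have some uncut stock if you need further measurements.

Hold off on entering zero, because your preparation could have imposed it. Protein attached directly to mica with magnesium can lie flat even if it prefers to curve. Your simulation would then credit pentamers with bending that hexamers might supply themselves.

1. Thaw the uncut stock. This is the essential change, since the cationic tag and linker probably anchor the sheet while leaving it room to flex. Locate the tagged face in your structure, as it will probably point downward.

2. Exchange into phosphate or MES at pH 6.5, leaving out divalent cations. Mild acidity charges the histidines, and these buffers favor extended curved carboxysome assemblies.

3. Put 50–100 ng on fresh mica, aiming for scattered islands. If none appear, go to pH 6.0 or add protein sparingly, because coverage can rise abruptly.

4. Follow assembly for up to an hour without glutaraldehyde. Analyze each scan separately, since patches rearrange within minutes.

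5. Compare layer height with the hexamer's structural thickness. Around a nanometer of extra height suggests that the tags are holding it up.

6. Draw profiles through isolated patches and calculate slope = arctan(rim rise / horizontal distance). Isolation argues against crowding, and relief far below one hexamer thickness argues against stacking.

7. Convert shape into your parameter. For a roughly spherical dish with rise h at distance r from its center, the radius is R = (r² + h²) / (2h). Neighbors spaced a apart then differ in tilt by about a/R radians.

8. If possible, repeat with another linker or a short lysine tag, and see whether a related protein with the same tag stays flat.

Run the simulation over a range from zero to your estimate and somewhat beyond. The flattening explanation is likely but unproven, and an angle on mica need not hold in cells. If the tethered patches are also flat, zero becomes more defensible.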